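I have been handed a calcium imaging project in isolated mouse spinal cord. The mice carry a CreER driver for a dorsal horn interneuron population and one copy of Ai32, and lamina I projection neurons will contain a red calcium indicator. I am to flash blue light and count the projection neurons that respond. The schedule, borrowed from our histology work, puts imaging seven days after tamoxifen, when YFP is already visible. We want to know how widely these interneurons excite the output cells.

My camera cannot distinguish an unconnected target from one whose input never fired, so the date worries me most. Channelrhodopsin probably keeps accumulating for weeks after recombination. On day seven I should expect subthreshold responses, even in fluorescent cells.

First, I will move imaging to at least three weeks after tamoxifen. If I need young cords, I can induce at postnatal day 14 and image at five weeks.

Second, I will borrow a patch amplifier, hold labelled cells at −70 mV and measure peak current during a 500 ms light step. Plotting that against days since induction will give me one waiting period for every group. A rough guide is I (pA) = 9 × days − 53, but only for days 7 to 24. It rests on one driver induced in juveniles, at about 1.3 mW/mm², and I cannot assume brighter light shortens the wait.

Third, I will estimate each flash's effect as ΔV ≈ I × R × (1 − exp(−t/τ)). With 10 pA, an input resistance of 1 GΩ, a 5 ms pulse and a 30 ms membrane time constant, I get just 1.5 mV. High resistance will not rescue the original schedule.

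Fourth, I will measure spike probability and jitter from rest at 0.1, 2 and 10 Hz, using the imaging rig's light. Trains are tempting because they can enlarge calcium signals. However, even with constitutive expression, some populations falter at 2 Hz while others follow 10 Hz, and whether cells, illumination or preparation account for that is unknown.

Finally, I will start with ten 5 ms flashes at 0.1 Hz and go faster only if the interneurons keep up. Before calling a connection direct, I will patch the target, look for short, invariant latencies and seek confirmation in tetrodotoxin plus 4-aminopyridine. Silent targets stay uninterpreted until I have verified presynaptic spikes.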